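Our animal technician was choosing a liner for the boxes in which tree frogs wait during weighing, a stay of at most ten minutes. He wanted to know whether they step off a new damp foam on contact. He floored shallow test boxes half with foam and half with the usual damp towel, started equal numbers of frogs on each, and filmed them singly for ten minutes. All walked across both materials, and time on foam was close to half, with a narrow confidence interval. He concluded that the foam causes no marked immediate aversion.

His conclusion is sound. A brief choice test misleads when it is used to say where animals will spend a whole day, because they may not yet have moved or picked a resting place. That kind of question needs about 24 hours of observation, and an early even split cannot settle it.

These frogs, however, will meet the liner for ten minutes at most, and the question concerns their reaction on contact. The recording covers the entire period that matters. Every frog also walked on both materials, so the balance did not come from animals sitting where they were placed. Filming overnight would measure a preference that has no bearing on weighing.

He can finish the analysis in the normal way. He should omit time spent on the seam, compute 100 × foam time / (foam time + towel time) for each frog, and compare the values with 50% using a Wilcoxon signed-rank test. A narrow interval around 50% does count against a marked aversion during such a stay, and he can report it with the ten-minute duration stated.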